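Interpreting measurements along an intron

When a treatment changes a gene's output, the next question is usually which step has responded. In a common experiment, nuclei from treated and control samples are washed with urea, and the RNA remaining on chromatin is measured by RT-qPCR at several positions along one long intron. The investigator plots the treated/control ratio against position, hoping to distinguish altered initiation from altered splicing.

A flat ratio can conceal faster splicing, because retained, slowly degraded lariats add 3'-weighted signal that opposes the nascent gradient. Cancellation is unlikely in typical long mammalian introns.

Tile total RNA too, and inspect its calibrated control profile first. A 5'-to-3' decline implies that lariat degradation speed kd exceeds elongation speed v, so a rising total RNA ratio indicates slower splicing.

Fit both steady-state profiles with S(x) = F[(L − x)/v + 1/ks + fx/kd], where x is position, L length, F initiation rate and ks processing rate. The retained fraction f is 1 for total RNA and fitted for chromatin.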